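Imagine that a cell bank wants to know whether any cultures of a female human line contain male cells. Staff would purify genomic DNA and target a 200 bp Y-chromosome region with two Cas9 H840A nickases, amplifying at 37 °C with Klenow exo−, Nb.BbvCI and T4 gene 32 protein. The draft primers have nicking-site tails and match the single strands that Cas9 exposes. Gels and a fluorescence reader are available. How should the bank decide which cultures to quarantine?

Question 1. Would a blank result with the draft primers justify releasing a culture?

No. These primers end where the exposed flap ends, so they will not amplify exponentially even when male DNA is present. Each needs a sufficiently stable 3′ overhang extending into the duplex between the Cas9 sites. A satisfactory melting temperature (Tm) for the full primer does not show that it has one. Contaminated cultures would look clean, and blank negative controls would give no hint of the mistake.

Question 2. What change makes the test informative?

Keep the 5′ nicking-site tail and the flap-binding segment, for which a Tm of around 40–56 °C can work. Then add bases matching the target beyond the flap, heading toward the other Cas9 site. Calculate the Tm of just those added bases, and keep extending until it is greater than 50 °C. Do this for both primers. Depending on GC content, it should take about 15–25 bases, but the calculated value decides the length.

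Question 3. How should the samples then be run and judged?

Hold the DNA with guide-loaded Cas9 for 15 minutes. Amplify at 37 °C for 90 minutes, with each primer at a final 50 nM and gene 32 protein at the 8 µM used for genomic DNA. Include no-Cas9 and no-template controls, plus female DNA spiked with the smallest male fraction the bank needs to catch.

Scarce target brings more short non-specific products, so use probes for the readout. Add biotin- and Cy5-labeled peptide nucleic acids directed at the center of the amplicon, at about 100 nM each, and measure fluorescence after magnetic pull-down. This detects roughly tenfold less target than a gel.

Repeat any run in which the spike is missed or a negative control is positive. Otherwise, quarantine cultures that read clearly above the negative controls, and pass the rest as negative at the spiked level.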